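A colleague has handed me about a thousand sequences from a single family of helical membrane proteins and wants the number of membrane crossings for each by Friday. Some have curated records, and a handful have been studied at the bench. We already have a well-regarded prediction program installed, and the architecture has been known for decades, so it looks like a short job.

These sequences pose nearly the same question a thousand times, so one quirk could produce hundreds of wrong answers. A strong benchmark score says little about that risk, even with profiles and a well-known architecture. Before the full run, I'll put trusted members of each major subfamily through our pipeline with several different predictors and compare exact counts. Reports conflict, even over which tool beats which, so only that will tell me whether ours is affected. I'll deliver curated counts where available, and otherwise a consensus weighted by accuracy and anchored to experimental topology.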